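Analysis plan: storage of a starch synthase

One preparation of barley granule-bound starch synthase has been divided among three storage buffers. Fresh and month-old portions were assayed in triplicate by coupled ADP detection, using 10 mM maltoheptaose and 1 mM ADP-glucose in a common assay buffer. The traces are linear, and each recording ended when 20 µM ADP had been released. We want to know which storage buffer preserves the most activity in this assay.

We will compare ordinary initial slopes.

Maltoheptaose can be an awkward acceptor for this enzyme because adding one glucose yields a substantially faster substrate. That matters when products accumulate enough to compete for the enzyme, or when repeated additions are interpreted as evidence of processivity. Such work needs longer and shorter acceptors and a model with measured rates for each length.

Here, 20 µM ADP corresponds to extension of at most 0.2% of the acceptor. Even if released products reacted three times faster, they would change the total rate by less than 1%. Any repeated transfers within one encounter simply count toward the activity being compared. Maltoheptaose alone is sufficient.

We will fit a straight line to each trace, subtract the no-acceptor blank, convert the slope to ADP released per minute, and divide by enzyme mass. Retained activity will be the stored value divided by the matching fresh value. Buffers will be ranked by that ratio, with confidence intervals that reflect assay repeatability for this one preparation.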